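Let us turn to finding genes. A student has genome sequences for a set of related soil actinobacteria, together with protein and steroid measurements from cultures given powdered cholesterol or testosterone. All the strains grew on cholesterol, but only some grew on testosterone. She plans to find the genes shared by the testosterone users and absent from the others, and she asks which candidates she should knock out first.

Her candidate list depends on whether those nonusers are labelled correctly. If one merely needed a carrier, her filter will discard the very genes she wants. Its growth on cholesterol offers no assurance, even though testosterone is more soluble, because delivery needs vary with both strain and steroid.

She should therefore repeat every testosterone negative with methyl-β-cyclodextrin and, separately, with tyloxapol, alongside plain powder. Either carrier can succeed where the other fails. Reasonable starting levels are 0.5–1.5% and 0.05–0.5%, respectively, with 0.5–1 mM steroid, provided the cells tolerate them.

For each condition, she subtracts the protein of a matched steroid-free culture and calculates removal from whole-culture extracts as 1 − (culture steroid ÷ uninoculated control steroid). Reproducible growth with removal in any condition makes that strain a user. Remaining negatives get all three conditions with extra growth substrate, and strains that only remove or transform testosterone belong in separate groups.

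Too few strains have been examined to say how many labels will move. Once she has checked hers, she can compare genomes and choose her knockouts.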